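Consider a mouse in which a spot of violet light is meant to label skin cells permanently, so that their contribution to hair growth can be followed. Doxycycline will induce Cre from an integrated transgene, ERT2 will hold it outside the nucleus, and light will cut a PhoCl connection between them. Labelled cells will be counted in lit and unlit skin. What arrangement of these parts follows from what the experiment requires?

The usual design cages both ends of Cre, but in stable, inducible HEK293T cells it can photoconvert without recombining, for reasons still unknown. Start instead from what a label requires, which is active Cre in the nucleus. Keep the enzyme full length, with its N-terminus free. For one cut to release it, put every anchor beyond a single PhoCl. To reduce dark escape, use two anchors. This gives Cre-PhoCl-ERT2-ERT2, which works with low background in mouse skin. Both residual leak and light-induced labelling fall with expression, so reduce doxycycline only as far as leaves enough labelled cells.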